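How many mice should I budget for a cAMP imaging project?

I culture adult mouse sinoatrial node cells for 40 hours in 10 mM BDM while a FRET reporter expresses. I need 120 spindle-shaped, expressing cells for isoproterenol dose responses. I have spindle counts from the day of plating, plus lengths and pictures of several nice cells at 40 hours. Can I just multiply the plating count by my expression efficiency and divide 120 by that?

That will probably leave you short, because it assumes that spindles at plating are still spindles at imaging. In BDM (butanedione monoxime), these cells generally become shorter and rounder over 40 hours, just as they do with no contraction blocker. A few keep their fresh appearance, so your pictures say little about yield.

The most useful change is to culture in 20 µM (S)-nitro-blebbistatin, which holds both length and spindle fraction. Regular blebbistatin at around 6.5 µM holds length with a small spindle loss, but its autofluorescence is troublesome for FRET. The evidence is limited and labs disagree, so base your budget on a pilot.

1. Divide each of about three isolations among BDM, the nitro compound and unsupplemented medium.
2. Seed onto laminin with the assigned supplement and 10% serum. Four hours later, having kept the cells at 37°C, replace this with serum-free medium containing the same supplement and your vector.
3. Photograph wide fields at random positions at 0 and 40 hours.
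4. Work out spindle percentage as 100 × elongated cells / all cells. Rounded cells must be in the denominator. Track cells per field as well, because detached cells vanish from that percentage.
5. Trace midline lengths and note whether you included rounded cells. Normal lengths among the remaining spindles do not imply a normal yield.
6. Wash out the drug and compare firing rate, maximum diastolic potential, action potential amplitude and membrane HCN4 staining with fresh cells. If you have a transgenic cAMP reporter, compare fresh and cultured isoproterenol responses too.
7. Estimate usable cells per isolation as attached cells at 40 hours × spindle fraction at 40 hours × fraction of spindles expressing the reporter.

Divide 120 by that yield, round up and multiply by mice per isolation. Then allow for the variability in your pilot and for enough independent animals. Recheck the yield if expression takes longer than 40 hours.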